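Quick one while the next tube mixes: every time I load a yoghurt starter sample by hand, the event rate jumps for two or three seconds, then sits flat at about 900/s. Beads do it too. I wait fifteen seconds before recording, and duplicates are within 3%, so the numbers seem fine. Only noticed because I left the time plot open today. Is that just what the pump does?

Yes, that's normal. Many cytometers briefly boost the sample flow after loading to bring it to the flow cell, then settle to the set rate. Beads doing the same shows it comes from the fluidics, and a flat 900/s with duplicates within 3% is just what you want.

Your fifteen-second wait clears the surge comfortably, so keep it the same for samples and beads, and carry on with the next tube.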